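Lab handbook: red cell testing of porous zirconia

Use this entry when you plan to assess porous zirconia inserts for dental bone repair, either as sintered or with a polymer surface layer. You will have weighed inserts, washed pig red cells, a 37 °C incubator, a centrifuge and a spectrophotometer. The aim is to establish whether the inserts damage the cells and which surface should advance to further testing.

1. Set up two complete sets of triplicate tubes, one for 1 hour and one for 24 hours. This matters most, because a porous ceramic can appear harmless early and destroy many red cells within a day, so that a short test conceals differences between surfaces. It is not known whether inert ceramics such as zirconia do so, and the second set is how you find out.

2. Put about 90 mg of insert in each tube and cover it with cells in sterile isotonic buffer. Keep mass, liquid volume and cell concentration the same throughout, so that surfaces are compared at equal exposure.

3. Give each set an untreated negative control, a water-lysed positive control and inserts in buffer without cells as blanks. Incubate everything at 37 °C. Controls of the same age keep spontaneous lysis from being blamed on the insert. If a negative shows appreciable lysis, start again with fresher cells.

4. In parallel, leave dilute lysate with and without each insert type for 24 hours. An insert that takes up hemoglobin could seem gentler than it is.

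5. At each endpoint, pellet the cells and spin the supernatant a second time, since particles scatter light. Write down its pH.

6. Find A by subtracting the 700 nm absorbance from the 541 nm absorbance and removing the matching blank. Within each set, hemolysis (%) = 100 × (A_insert − A_negative)/(A_positive − A_negative).

7. Accept these percentages if the lysate signals in step 4 agree. If the insert reduced the signal, count intact cells instead. If step 4 could not be done, describe low values as "little free hemoglobin detected".

8. State both results with their durations. The short-test convention treats 2% or less as non-hemolytic and more than 5% as hemolytic. Use the 24-hour results to decide which surface advances.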